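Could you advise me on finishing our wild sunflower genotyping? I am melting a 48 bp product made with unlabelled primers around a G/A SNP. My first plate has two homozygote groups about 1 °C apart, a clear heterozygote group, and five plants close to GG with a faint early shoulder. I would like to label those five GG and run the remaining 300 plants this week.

Withhold those five calls and check the primer sites before continuing. They may be heterozygotes whose A chromosome amplifies late because it mismatches a primer, pulling their curves toward GG.

Repeat them first. If the shoulder persists, use outside primers to sequence about 500 bp from one of them, a clear heterozygote and a homozygote. Your short product cannot reveal variants that its primers have overwritten. Inspect both sites completely, since even 5' mismatches can matter, although evidence there is sparse. If either site varies, switch markers, or move the primer and revalidate.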